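When does a flat trace conceal a large change? Enzymologists watch a fluorescent ATP analog brighten as the enzyme holding it changes shape. Release of the cleaved product dims it, and if that follows quickly, the two signals overlap. This is probably why a real step sometimes leaves no trace.

RNA biologists expect faster splicing to tilt the treated-to-control signal downward along an intron. Yet RNA from washed chromatin can give a level profile, probably because introns already cut out linger there and contribute the opposite tilt. In both accounts, the detector adds two contributions that pull against each other.

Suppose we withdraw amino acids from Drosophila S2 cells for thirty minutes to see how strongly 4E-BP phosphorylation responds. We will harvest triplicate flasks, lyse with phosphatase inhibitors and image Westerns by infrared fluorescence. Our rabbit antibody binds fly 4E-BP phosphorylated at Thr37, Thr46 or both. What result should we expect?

This band is also a sum. Loss of doubly phosphorylated protein is the real event, like the shape change or the faster splicing. Any singly phosphorylated protein left behind offsets it, like the departing product or the lingering introns. Expect the band to understate the response if that form accumulates, perhaps enough to suggest that the cells ignore starvation. Such accumulation has limited support from rapamycin-treated mammalian cells, and in starved fly cells it is only a suspicion.

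A steady band cannot show that neither form has changed. Settle it by separating them by mass:

1. Check the fly sequence and choose a protease that preserves the epitope and keeps both sites together.
2. Digest 100–200 µg of each lysate, add equal amounts of heavy synthetic standards for both forms to every digest, and desalt.
3. Capture overnight at 4°C on beads carrying the same antibody.
4. Measure each form against its standard by MALDI mass spectrometry. The forms lie 79.97 Da apart.
5. Correct for total 4E-BP and report a starved-to-fed ratio for each.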